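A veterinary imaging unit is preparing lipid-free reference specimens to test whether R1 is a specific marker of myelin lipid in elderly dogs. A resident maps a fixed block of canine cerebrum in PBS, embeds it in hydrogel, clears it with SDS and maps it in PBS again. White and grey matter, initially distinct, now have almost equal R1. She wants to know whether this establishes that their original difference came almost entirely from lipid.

**Question 1. Why is the uniform map insufficient evidence?**

Clearing enlarges tissue as well as extracting lipid, sometimes to around threefold its volume, and expansion persists in PBS. With simple dilution, a substantial non-lipid contrast could appear at just a third of its strength.

**Question 2. What should she measure and calculate next?**

She should shrink the unstained block in 47.5% 2,2′-thiodiethanol (TDE), allow volume and R1 to stabilize, and verify that both tissues have regained approximately their initial volumes. She should then remap it alongside a sample of the medium. With C = R1(white) − R1(grey), she should report 1 − C(after)/C(baseline) for both the PBS and TDE states.

**Question 3. What would returning contrast mean?**

It would suggest that the PBS comparison exaggerated lipid's role, with protein and water differences plausibly supplying the remainder. However, TDE itself affects R1, and clearing may leave lipid or remove iron, so she must check the medium and adjoining tissue. Recovery has only limited support in human brain and must be tested afresh in dogs.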